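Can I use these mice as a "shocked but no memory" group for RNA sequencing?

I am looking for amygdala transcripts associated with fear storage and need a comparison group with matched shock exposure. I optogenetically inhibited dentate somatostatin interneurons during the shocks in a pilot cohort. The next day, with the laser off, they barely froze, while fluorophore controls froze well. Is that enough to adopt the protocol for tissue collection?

Best answer: Not yet. Your "no memory" mice may hold one that surfaces when those interneurons are inhibited again.

Using your training light settings, run two minutes off, three on, and two off, without shocks. Test both novel and training contexts, counterbalancing order, since recovery might appear in only one. Calculate light-on minus initial percent freezing. A reversible rise, absent in fluorophore controls and opsin mice shocked without light, reveals stored fear and disqualifies your comparison group. This does not work in every lab, so check your pilot before collecting tissue.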